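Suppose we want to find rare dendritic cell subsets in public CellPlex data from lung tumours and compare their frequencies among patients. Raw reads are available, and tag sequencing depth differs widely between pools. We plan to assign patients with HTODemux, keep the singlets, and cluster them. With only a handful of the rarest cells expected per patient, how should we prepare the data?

A droplet's contents are fixed before sequencing, so the true doublet fraction is independent of depth. Accurate calls must therefore level off as reads accumulate. In such tumour pools, HTODemux and GMM-Demux instead mislabel ever more singlets past an optimum, putting scarce dendritic cells at risk.

Hence we call identical barcodes at 1%, 10%, 50% and 100% of tag reads, comparing HTODemux with demux_tags, a safer replacement than hashedDrops or hashSolo. A plateau alone cannot establish accuracy, so we also check unassigned cells and, using expression-derived genotypes, missed doublets. Where demux_tags passes, we cluster its singlets.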